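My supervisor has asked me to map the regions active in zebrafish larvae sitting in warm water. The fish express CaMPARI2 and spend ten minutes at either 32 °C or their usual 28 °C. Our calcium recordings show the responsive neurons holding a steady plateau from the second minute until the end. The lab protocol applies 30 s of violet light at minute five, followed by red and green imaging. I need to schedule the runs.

Does the exact light onset matter here? It can after a brief burst, when CaMPARI2 often converts best with a pulse starting 500-750 ms after the stimulus, although labs differ and each setup needs checking. These neurons, however, will have been steadily active for minutes when the lamp comes on. Any subsecond lag will be long past.

I will run the protocol as written, give both temperature groups the same light, and compare regional red/green ratios, confirming as usual that the known responsive neurons are labeled.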